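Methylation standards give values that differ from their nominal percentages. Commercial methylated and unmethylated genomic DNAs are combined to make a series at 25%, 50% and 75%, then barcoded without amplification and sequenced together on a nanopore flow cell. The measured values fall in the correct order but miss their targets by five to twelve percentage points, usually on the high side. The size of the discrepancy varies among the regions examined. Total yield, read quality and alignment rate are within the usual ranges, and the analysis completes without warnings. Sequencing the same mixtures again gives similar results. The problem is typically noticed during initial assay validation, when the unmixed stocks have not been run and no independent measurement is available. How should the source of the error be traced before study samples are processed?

Sequence the two unmixed stocks first, using the same basecalling model and analysis. The likeliest explanation is that they are not truly 0% and 100% methylated. For each region, calculate the expected mixture value from the measured stock values and mixing fraction, then compare.

- If the discrepancy disappears, the stocks were probably responsible. Unmethylated DNA from methyltransferase-deficient cells retains some methylation, which would explain high readings that vary by region. Use corrected targets or substitute whole-genome-amplified DNA.
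- If a consistent bias remains, largest near 50%, suspect unequal representation. Measure both stocks by fluorometry in triplicate, shear to similar lengths and prepare fresh mixtures. Copy number differences or uneven amplification can make this bias regional, so compare local coverage in the stocks.
- If amplified DNA reads more than a few percent methylated, suspect calling. Check the model, confidence threshold and whether 5hmC is being counted with 5mC.
- If the excess is mainly in CpG islands or GC-rich regions, compare the fraction of calls discarded at each site in the two stocks. Low-confidence calls can cluster there and may be disproportionately unmethylated, so filtering could raise the average. See whether a looser threshold reduces the bias.

Barcoding the stocks separately also lets you mix their reads computationally in known proportions, before confidence filtering. Accurate computational mixtures alongside inaccurate physical ones point to preparation. Compare several regions, since sampling alone gives a standard deviation of about nine points for a 50% mixture at 30 reads.

If the cause remains unclear, measure the stocks and mixtures at a few regions by bisulfite pyrosequencing or EM-seq before setting acceptance limits.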